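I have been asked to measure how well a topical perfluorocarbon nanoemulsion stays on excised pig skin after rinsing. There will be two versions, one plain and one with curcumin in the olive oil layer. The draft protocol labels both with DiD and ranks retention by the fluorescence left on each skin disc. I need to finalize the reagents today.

A quick ranking could blame poor retention for what is really dimmer dye. I expect curcumin to lower DiD's signal in shared droplets, despite their separated spectra. DiR seems essentially spared, so I will try it first, although the evidence is thin and may not transfer to skin.

For each dye, I will make otherwise identical loaded and plain emulsions, read matching dilutions at fixed gain, and calculate R = (loaded − blank)/(plain − blank). I want R to equal 1 within batch variation. Failing that, each formulation gets its own calibration.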